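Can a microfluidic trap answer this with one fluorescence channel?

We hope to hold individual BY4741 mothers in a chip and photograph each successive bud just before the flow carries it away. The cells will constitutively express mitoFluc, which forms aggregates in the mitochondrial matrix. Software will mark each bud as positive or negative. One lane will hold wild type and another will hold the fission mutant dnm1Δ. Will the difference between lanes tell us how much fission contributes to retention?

A positive or negative call on a bud says nothing about the shape of the mitochondria it came from, and deleting DNM1 changes that shape. In BY4741, dnm1Δ keeps mitoFluc aggregates mainly in mitochondrial nets and gives them to fewer buds than wild type does. When the fusion gene FZO1 is also deleted, mitochondria remain tubular and inheritance exceeds the wild-type level. Neither strain performs fission or fusion, so your two lanes could wrongly suggest that retention never needs this remodeling, however many buds you record.

Before the long run, add a mitochondrial marker and take stacks of trapped mothers, noting where their aggregates lie. If you find nets, load dnm1Δ fzo1Δ in a third lane. Have the software count aggregates in each mother too, since inheritance rises with aggregate number. Calculate positive buds over all buds, and then compare mothers with equal counts.

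The extra lane cannot exclude a separate effect of deleting FZO1. Publish all three lanes, and label the double mutant's difference as the consequence of losing fission and fusion jointly.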